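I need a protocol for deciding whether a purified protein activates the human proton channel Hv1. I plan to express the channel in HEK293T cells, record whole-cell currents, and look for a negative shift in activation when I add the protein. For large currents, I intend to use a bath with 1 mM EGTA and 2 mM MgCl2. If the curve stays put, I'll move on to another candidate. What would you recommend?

The EGTA that enlarges your currents is the ingredient to settle first. This metal chelator shifts human Hv1 activation by about −40 mV in HEK293T cells and masks activation by albumin. Whether it hides your protein's effect is an open question, but if it does, you would abandon a real activator.

1. Prepare a plain bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Fill pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Before the main series, compare a few cells in plain bath, with protein, with 1 mM EGTA and with both. Keep pH and free magnesium equal. This comparison matters most. Don't substitute EDTA, which shifts activation equally far in these cells.

3. Include 500 µM fatty-acid-free human albumin in plain bath as your positive control.

4. Hold at −60 mV and apply 1.5 s steps up to +60 mV every 10 s. Calculate G = I/(V − Vrev), where Vrev is the reversal potential, and fit a Boltzmann curve for the half-activation voltage.

5. If your protein works in neither bath while albumin works, call it inactive under these conditions. If albumin also fails, check your stocks and solutions.

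6. If your protein works in EGTA, keep your preferred bath and measure against EGTA alone.

7. If it works only in plain bath, continue without chelator. A protein that merely removes inhibitory metals could score there too, so test the H140A mutant, which binds zinc poorly. An undiminished response argues against zinc removal. Swap the external S3–S4 loop for that of an insensitive relative to learn whether it is needed. Fluorescence energy transfer between the channel and membrane-tethered protein can show association, though not that binding causes activation. Take your hit through these tests before assigning it a mechanism.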